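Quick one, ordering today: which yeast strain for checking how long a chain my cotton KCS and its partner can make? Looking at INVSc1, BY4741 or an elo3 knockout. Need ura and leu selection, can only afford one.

I'd order INVSc1. It takes both selections, is diploid with its native elongase intact, and makes C26 that your pair can extend, with little background above that. BY4741 also has the markers but is haploid. The elo3 knockout makes almost no C26, so a working pair can look inactive.

For the first run:

1. Compare empty vectors, each gene alone and both together, keeping both markers in every culture.
2. Express both genes from GPD (TDH3) on high-copy plasmids, in 2% glucose without uracil or leucine for 72 hours at 30 °C. A 48-hour GAL1 induction can raise amounts yet miss the longest product. That may not hold for cotton, so existing GAL1 clones are worth running, but try the GPD conditions before calling any length the limit.
3. Make FAMEs directly from whole pellets, since solvent extraction can miss chains bound in sphingolipids.
4. Run the GC-MS long enough to elute C34, so the method doesn't set your apparent limit.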